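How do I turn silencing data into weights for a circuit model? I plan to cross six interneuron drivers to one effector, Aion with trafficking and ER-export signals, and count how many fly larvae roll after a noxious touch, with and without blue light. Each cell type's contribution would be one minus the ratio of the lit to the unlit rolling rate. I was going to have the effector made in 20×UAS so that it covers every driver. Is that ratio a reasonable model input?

Only if the unlit rate represents an intact circuit. With those signals Aion needs less expression, and 20×UAS can suppress rolling before illumination. Your denominator would already contain part of the effect, so an important cell type could look minor. Start with 5×UAS. For every driver, check dark-reared, retinal-fed larvae against parental and no-retinal controls, as this problem is poorly characterised across circuits. Where they differ, rule out stray light and reduce expression before fitting. Go stronger only for drivers with normal baselines and inadequate inhibition. Silencing is usually partial, so treat the weights as approximate.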